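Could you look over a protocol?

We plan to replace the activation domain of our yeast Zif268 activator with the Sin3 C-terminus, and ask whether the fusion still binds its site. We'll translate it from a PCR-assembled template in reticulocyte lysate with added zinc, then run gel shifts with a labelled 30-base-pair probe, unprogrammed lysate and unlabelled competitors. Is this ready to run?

Giving a short-site binder a silencing domain does catch my eye, because it can then act at chance matches throughout a genome. That is probably why this fusion can stop yeast forming pickable colonies, even though the activator is tolerated, and why TetR is the better base for repressors in living yeast.

The harm, however, requires a cell that depends on its genes to grow. Your protein is made in lysate and meets its DNA in a tube, so there is no growth to stall. Keep Zif268, since its binding is your question, and run the gel shifts as written.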